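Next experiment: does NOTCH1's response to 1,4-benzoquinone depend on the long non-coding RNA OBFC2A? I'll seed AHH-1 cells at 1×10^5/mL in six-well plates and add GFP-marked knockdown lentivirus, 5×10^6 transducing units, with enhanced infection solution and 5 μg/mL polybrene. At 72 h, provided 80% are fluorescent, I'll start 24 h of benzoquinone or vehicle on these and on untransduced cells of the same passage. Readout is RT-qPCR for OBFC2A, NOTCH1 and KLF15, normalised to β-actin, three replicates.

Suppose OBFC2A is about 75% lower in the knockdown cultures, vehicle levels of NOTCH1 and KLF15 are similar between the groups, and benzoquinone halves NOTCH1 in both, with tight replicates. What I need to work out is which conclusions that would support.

The result would support concluding that benzoquinone lowers NOTCH1 mRNA by about half in AHH-1 cells, and that this response does not need normal OBFC2A levels. Basal NOTCH1 and KLF15 expression would also be insensitive to this degree of knockdown.

Comparing with untransduced cells raises the question of whether the virus or polybrene changes expression. That would matter if I were attributing a NOTCH1 or KLF15 difference to the knockdown, but there is none to attribute. To hide a real dependence, transduction would have to cancel it almost exactly under benzoquinone while leaving both baselines unchanged, which is unlikely. OBFC2A is also 75% lower whatever contributed to its fall, so the lack of a non-targeting virus does not change this reading.

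With about 80% of cells transduced, a substantial dependence should have visibly weakened the halving, given tight replicates. A role sustained by residual OBFC2A remains possible, so I'll record that a 75% reduction in OBFC2A did not alter NOTCH1 repression at this dose after 24 hours.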